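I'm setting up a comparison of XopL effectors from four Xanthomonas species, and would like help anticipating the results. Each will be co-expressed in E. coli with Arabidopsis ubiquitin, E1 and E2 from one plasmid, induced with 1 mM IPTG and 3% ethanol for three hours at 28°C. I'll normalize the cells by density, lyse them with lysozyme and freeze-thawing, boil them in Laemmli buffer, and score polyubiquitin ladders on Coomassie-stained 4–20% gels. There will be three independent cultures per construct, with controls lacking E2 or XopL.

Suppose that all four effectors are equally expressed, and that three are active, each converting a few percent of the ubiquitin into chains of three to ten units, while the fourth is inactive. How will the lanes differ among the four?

Running the reaction inside bacteria could in principle create or erase ladders, but E. coli has no ubiquitin conjugation system of its own and little ability to dismantle chains. Your controls lacking E2 or XopL also cover background conjugation, so I wouldn't expect the host to distort the chemistry much.

The larger problem is seeing the products. You are loading whole lysate, and Coomassie stains all of its proteins. Chains of three to ten ubiquitins run at roughly 25–85 kDa, where E. coli bands are most crowded. As a rough estimate, if ubiquitin makes up 5% of cell protein and 3% of it enters chains, a 20 µg lane contains 30 ng of chains, or about 4 ng in each of eight rungs. That is around or below the detection limit even on a clean background, and here each rung overlaps host bands containing tens to hundreds of nanograms. You would need tens of times more product for a convincing ladder, and loading more raises the background equally. Losing a few percent of the free ubiquitin band won't be visible either.

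I expect all four lanes to look essentially alike, and like the controls apart from the bands of the expressed proteins themselves. You won't be able to pick out the inactive effector. Run the same samples as an anti-ubiquitin immunoblot, keeping Coomassie as a loading check. The three active effectors should then show ladders or smears from about 25 kDa upward, while the fourth should resemble the control lacking XopL.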